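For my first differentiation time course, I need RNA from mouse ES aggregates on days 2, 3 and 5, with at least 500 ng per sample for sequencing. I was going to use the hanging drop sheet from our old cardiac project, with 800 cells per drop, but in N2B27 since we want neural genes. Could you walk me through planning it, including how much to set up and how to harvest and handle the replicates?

I'd keep N2B27 and 800 cells, but use low-attachment U-bottom 96-well plates. Your cardiac sheet probably relies on serum and assumes one aggregate per drop. In N2B27, each drop tends to form several smaller ones of unequal size, which can differentiate differently. A round-bottomed well gathers the cells into one, and also lets you feed through day 5 without transfers or fusion.

Set up two plates per replicate, allocating 96 aggregates to day 2 and 48 each to days 3 and 5. At a cautious 2,000 cells per aggregate and 5 pg of recovered RNA per cell, day 2 should give about 1 µg. Check that with one pilot plate, since early growth varies between lines.

- Dissociate healthy cultures to single cells and wash twice to remove serum, LIF or 2i. Lyse some spare cells as your day 0 baseline.
- Prepare 10 ml at 20,000 cells per ml, dispense 40 µl per well and spin at about 100 g for two minutes. Keep the plates well humidified and check for single aggregates the next day.
- Add 150 µl of N2B27 on day 2, then replace 100 to 150 µl daily. Leave out any cardiac additives, and keep the B27 formulation constant because vitamin A can affect neural patterning.
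- Harvest at the same hour each time with wide-bore tips. Pool the aggregates, let them settle, rinse in PBS and vortex in 350 µl of guanidinium lysis buffer until dissolved. Store at minus 80°C.
- Extract on low-input columns with DNase and elute in about 15 µl. Quantify by fluorescence and aim for a RIN above 8.

Run at least three replicates from separate passages on different days, making six plates and twelve samples including day 0. Pools from the same suspension only count as technical replicates. Extract and prepare all the libraries together, and include the run as a factor in the analysis.

Before paying for sequencing, check by qPCR that Nanog falls and Sox1 and Pax6 rise by day 5. If the pilot yield is short, add another day 2 plate, since enlarging the aggregates can change their fate.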